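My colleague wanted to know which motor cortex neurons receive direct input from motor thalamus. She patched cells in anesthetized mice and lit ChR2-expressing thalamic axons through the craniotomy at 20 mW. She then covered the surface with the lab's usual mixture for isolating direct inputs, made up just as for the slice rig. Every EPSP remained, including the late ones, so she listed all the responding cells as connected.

These labels are unsupported, because micromolar tetrodotoxin (TTX) on the surface may leave deeper neurons firing and relaying indirect input. She should apply 1 mM TTX alone, verify that injected current no longer evokes spikes, and repeat the flashes. Only EPSPs that persist count as direct. She can omit the slice mixture's 4-aminopyridine, a convulsant, since direct responses survive without it in vivo under light this strong. If pre-drug onsets separate the surviving and lost responses, probably near 5 ms, that cutoff can classify later cells under identical illumination without drugs.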